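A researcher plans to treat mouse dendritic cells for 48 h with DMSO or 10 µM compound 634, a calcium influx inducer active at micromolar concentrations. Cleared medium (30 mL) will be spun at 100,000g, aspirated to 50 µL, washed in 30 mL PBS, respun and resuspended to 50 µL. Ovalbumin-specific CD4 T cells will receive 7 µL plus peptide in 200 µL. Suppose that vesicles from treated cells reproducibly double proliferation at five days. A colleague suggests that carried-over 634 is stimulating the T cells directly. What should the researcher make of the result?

I'll first work out how much dissolved compound reaches the T cells. The first spin leaves 50 µL at no more than 10 µM. Washing in 30 mL dilutes that 600-fold, to about 17 nM, and the second spin and resuspension leave it no higher. Putting 7 µL into 200 µL gives about 0.6 nM. That is over a thousandfold below micromolar activity, so even leaving several times more liquid at each aspiration would not close the gap.

Could the compound instead travel with the pellet? The medium starts with 300 nmol. Reaching 1 µM in a well takes 0.2 nmol, or about 1.4 nmol in the whole preparation, so roughly 0.5% would have to survive both spins. That sounds small, but the vesicles offer very little capacity. If I allow roughly 10 µg of lipid, or 13 nmol, I need about one drug molecule per ten lipids after washing. Even with a membrane partition coefficient of 10,000, about 10 nL of lipid holds only 0.3% of the compound at the first spin, and most of that should leave in the wash. It would take unusually tight retention or precipitated drug to do better, and nothing here points to either. Delivery by vesicle contact might raise local exposure, but the compound would also be escaping into the medium over five days.

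I therefore think direct stimulation by carried-over 634 is unlikely, and the researcher can reasonably conclude that treated cells yield a vesicle preparation with greater T cell stimulating activity. Because the doses are matched by volume, that could mean more vesicles or more activity per vesicle, which particle counts would help distinguish. If the colleague wants a direct check, I would add 1 to 20 nM 634 to control vesicles, and process drug-containing medium without cells through the same spins. I expect neither to reproduce the doubling.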